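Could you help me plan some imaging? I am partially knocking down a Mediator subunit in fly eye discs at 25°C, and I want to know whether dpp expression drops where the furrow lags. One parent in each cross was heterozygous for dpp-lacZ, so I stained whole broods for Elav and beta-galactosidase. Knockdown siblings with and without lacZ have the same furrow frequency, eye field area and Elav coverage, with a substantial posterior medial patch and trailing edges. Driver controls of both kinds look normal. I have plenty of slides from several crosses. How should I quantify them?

Go ahead and compare the dpp-lacZ stripe between your knockdown and control discs, using the slides you have.

A reporter misleads when its chromosome pushes already weakened tissue into a worse defect, which normal controls cannot reveal. Your broods already answer that concern. The knockdown siblings are equally affected with and without lacZ, and they retain enough photoreceptors that worsening would have been visible. I would proceed as follows.

1. Code the slides so that you measure them blind, and select discs of the same stage. Compare samples within staining batches.

2. Image the reporter carriers with fixed settings and stacks that cover the whole epithelium. Make sure the brightest stripe is not saturated.

3. Draw medial and lateral regions using tissue shape and the Elav front. If you draw them from lacZ itself, you will tend to omit the faint areas you care about.

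4. Subtract background and record mean intensity in each region, along with stripe width. Divide lateral by medial intensity for each disc, keeping the absolute values too, since a uniform drop leaves that ratio unchanged.

5. Compare genotypes with one value per larva for each measure, and check that the separate crosses agree. Plot lateral intensity against how far the edges trail.

6. Describe the defect as impaired progression, possibly involving poor reinitiation at the lateral margins. The posterior medial photoreceptors show that the furrow started.

The stripe reports dpp enhancer activity, so add phospho-Mad staining if you want to claim that cells receive less signal. Before publication, confirm the phenotype with a second RNAi and a rescue transgene. Your sibling comparison covers this driver, hairpin and temperature, and needs repeating only if the conditions change.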